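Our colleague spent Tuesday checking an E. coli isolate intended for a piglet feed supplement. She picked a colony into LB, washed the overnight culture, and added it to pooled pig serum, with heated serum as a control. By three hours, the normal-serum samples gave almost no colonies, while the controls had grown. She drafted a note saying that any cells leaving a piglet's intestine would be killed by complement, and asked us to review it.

Starting from LB is customary, but it can make a strain look sensitive when the same strain, raised in M9 glucose, would multiply in serum. She should repeat the assay with parallel LB and M9 cultures, allow no recovery in rich broth, and base her note on whichever gives the higher final-to-initial count. Cells from mouse feces tend to respond like minimal-medium cells, although that evidence is narrow and does not cover pigs. If feasible, she should also colonize germ-free mice with her isolate and test their fecal bacteria directly, without culturing them.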